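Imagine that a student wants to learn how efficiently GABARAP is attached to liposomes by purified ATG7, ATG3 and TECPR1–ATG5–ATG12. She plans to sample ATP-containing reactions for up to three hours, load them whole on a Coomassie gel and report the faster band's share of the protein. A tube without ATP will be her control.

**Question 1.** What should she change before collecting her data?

She should add a no-ATG3 reaction at three hours. With LC3B, these enzymes can give a soluble product that overlaps the lipidated band; GABARAP's behavior isn't established.

**Question 2.** Why isn't omitting ATP enough?

That removes both products, hiding any overlap.

**Question 3.** What if only the no-ATG3 control shows an overlapping band?

She should try pelleting the liposomes before adding sample buffer, then load equal proportions of pellet and supernatant. She should report 100 × fast pellet band / all GABARAP in both fractions, minus the no-ATG3 percentage.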